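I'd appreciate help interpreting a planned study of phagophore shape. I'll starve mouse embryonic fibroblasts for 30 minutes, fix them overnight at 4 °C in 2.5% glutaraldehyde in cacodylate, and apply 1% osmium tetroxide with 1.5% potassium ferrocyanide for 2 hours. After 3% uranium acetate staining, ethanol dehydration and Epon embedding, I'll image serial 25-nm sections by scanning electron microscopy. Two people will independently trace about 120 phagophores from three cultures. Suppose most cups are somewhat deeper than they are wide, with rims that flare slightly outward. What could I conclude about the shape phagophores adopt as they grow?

My first question is whether preparation could create these shapes. Glutaraldehyde crosslinks proteins but fixes lipids poorly, so membranes can shift before osmium stabilises them. The narrow gap between a phagophore's two membranes is particularly vulnerable, and I wouldn't trust its measured width.

The overall cup is much larger, though, roughly 0.5 to 1 µm across, and is supported inside and out by crosslinked cytoplasm. To turn round cups into elongated ones, fixation would have to move membranes by roughly 100 nm, consistently along each cup's own axis. I would expect mostly general shrinkage and irregular wrinkling instead. A slight flare needs less displacement, so I hold it less firmly, although a smooth outward bend of both membranes would be hard to explain by local swelling.

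I also wonder about sectioning. Compression or misjudged thickness could distort proportions, but along fixed directions in the block. Cups pointing in different directions would not all become deeper. At 25 nm, each spans roughly 20 to 40 sections, which is ample for overall shape.

I would conclude that phagophores in these starved fibroblasts typically form somewhat elongated cups with slightly flared rims, rather than simple portions of a sphere. That probably reflects their living form, though exact rim curvature would need confirmation by cryofixation. Since these are snapshots weighted towards longer-lived stages, they describe the prevailing shape during growth, without establishing its timing or the forces responsible.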